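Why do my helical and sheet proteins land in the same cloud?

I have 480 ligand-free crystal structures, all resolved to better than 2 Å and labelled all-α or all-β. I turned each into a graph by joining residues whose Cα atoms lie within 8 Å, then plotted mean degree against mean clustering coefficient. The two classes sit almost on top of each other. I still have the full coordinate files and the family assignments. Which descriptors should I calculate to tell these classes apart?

Best answer: Keep your descriptors and try a cutoff near 5.5 Å. At 8 Å, helices and sheets are both full of triangles, which is what clustering counts. Near 5.5 Å, helical contacts two and three residues apart still close triangles, while sheets make few. That is probably why the classes come apart below about 6 Å. Don't overshoot, because at 5.0 Å little but backbone remains, clustering nears zero and the classes swap places.

1. Rebuild your unweighted graphs from 5.0 to 8.5 Å, in 0.1 Å steps between 5 and 6 Å. Keep the links between sequence neighbours.
2. For each graph, compute k = 2E/N from its E links and N residues. Compute C by averaging 2t/[d(d−1)] over residues, where d is degree and t counts links among that residue's neighbours. Use zero when d is below two.
3. Set aside whole families. On the rest, fit a logistic regression on k and C at every cutoff and pick the best cutoff.
4. Report each class's accuracy on the reserved families, and the width of the range that works. Attribute any overlap only to cutoffs you tried.

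If that range is too narrow for comfort, use complete heavy-atom coordinates. Join only consecutive residues, main-chain or side-chain hydrogen-bond donors and acceptors within 3.8 Å, side-chain carbons of hydrophobic pairs within 5.0 Å, side-chain N and O atoms of oppositely charged pairs within 6.0 Å, and disulfide sulfurs within 2.2 Å. Tune the hydrogen-bond distance first, expecting separation from roughly 3.4 to 5.0 Å. Joining every heavy-atom contact won't do the job.

Roughly nine in ten correct is plausible but may be optimistic, so trust your own held-out score. Mixed α+β and α/β proteins will overlap both groups if you add them later.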